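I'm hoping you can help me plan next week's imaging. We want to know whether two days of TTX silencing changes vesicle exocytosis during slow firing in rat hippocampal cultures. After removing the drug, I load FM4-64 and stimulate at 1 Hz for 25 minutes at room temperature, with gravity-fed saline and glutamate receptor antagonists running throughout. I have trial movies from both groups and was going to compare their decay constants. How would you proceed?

Those decay constants could mistake poor dye escape for slow exocytosis. Running saline leaves membrane-bound FM4-64 behind, and endocytosis can reclaim it. If each fusion sheds only half its dye, the apparent rate is about halved.

Make fresh recordings with approximately 1 mM Captisol or Advasep-7 in both the wash and the antagonist reservoir. Above all, this cyclodextrin scavenger must reach the cells throughout stimulation, when new dye is being exposed.

The benefit has not been uniform across laboratories, so spend your first session comparing FM4-64 in plain saline with FM4-64 and FM2-10, each in scavenger. FM2-10 leaves membranes far more readily. Improve clearance until it offers no extra speed.

Then record several resting minutes, dropping runs that lose over about 1.5% per minute. Follow your slow train with 100 seconds at 20 Hz, subtract the final fluorescence, and normalize to baseline. For each 90-second window, calculate k as the loss rate divided by starting fluorescence. Compare groups window by window, because k normally declines about three- to fourfold during such a train, which one decay constant would hide.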